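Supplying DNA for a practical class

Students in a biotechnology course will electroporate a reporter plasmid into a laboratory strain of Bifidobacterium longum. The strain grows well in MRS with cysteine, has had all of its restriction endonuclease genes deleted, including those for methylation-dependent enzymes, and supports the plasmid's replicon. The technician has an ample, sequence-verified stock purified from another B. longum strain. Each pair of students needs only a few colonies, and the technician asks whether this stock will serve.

The existing stock will serve. Plasmid grown in another strain causes trouble when the recipient's restriction enzymes cut DNA bearing the wrong methylation pattern, and it can then perform worse than unmethylated plasmid. This recipient has lost those enzymes, including any that attack methylated DNA, so the donor's pattern should matter little. There is no reason to remake the stock in dam⁻ dcm⁻ E. coli. The technician can dispense it and have the students electroporate, recover and select the cells as usual, with a no-DNA plate to check the selection.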